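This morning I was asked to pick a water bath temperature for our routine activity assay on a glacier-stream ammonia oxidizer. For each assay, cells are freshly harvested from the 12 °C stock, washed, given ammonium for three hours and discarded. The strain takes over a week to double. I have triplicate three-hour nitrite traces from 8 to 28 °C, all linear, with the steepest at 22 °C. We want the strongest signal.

Would the cells last at 22 °C? That would matter if I were choosing where to propagate them, since a fast start can give way to slowing over generations, and I would then want three steady passages. But ours are discarded after three hours, a tiny fraction of one doubling, and the traces stay straight throughout. The measurements already match the intended use. I'll compare the slopes of nitrite against time per cell, confirm that 22 °C leads, and write it into the protocol as the assay temperature.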